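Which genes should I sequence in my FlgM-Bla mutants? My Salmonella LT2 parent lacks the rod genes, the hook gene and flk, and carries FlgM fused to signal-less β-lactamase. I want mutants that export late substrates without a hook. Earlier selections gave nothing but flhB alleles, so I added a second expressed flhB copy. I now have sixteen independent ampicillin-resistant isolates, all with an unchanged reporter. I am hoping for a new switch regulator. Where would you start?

Best answer: Start with secY and fliQ. Ampicillin selects for β-lactamase in the periplasm, however it arrives. With recessive flhB alleles masked, about half your survivors may be secY (prl) mutants, whose Sec channel accepts the intact reporter without a signal peptide. That fraction rests on limited evidence, so sort your own isolates.

1. Delete fliP in each. If resistance survives, export is not flagellar, and you should sequence secY.
2. Where resistance disappears, sequence fliP, fliQ and fliR. A partly defective pore probably slows FliK enough to switch FlhB with nothing to measure.
3. In those original isolates, delete fliK and separately restore flk. Either change should stop late export in a pore mutant.
4. Compare ampicillin MICs with the parent's, using FlgE-Bla and FliK-Bla in rodless strains. Lower values support a pore defect, although normal values do not exclude it.

If one fliQ allele keeps appearing and proves recessive, add wild-type fliQ and select again to reach rarer classes.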